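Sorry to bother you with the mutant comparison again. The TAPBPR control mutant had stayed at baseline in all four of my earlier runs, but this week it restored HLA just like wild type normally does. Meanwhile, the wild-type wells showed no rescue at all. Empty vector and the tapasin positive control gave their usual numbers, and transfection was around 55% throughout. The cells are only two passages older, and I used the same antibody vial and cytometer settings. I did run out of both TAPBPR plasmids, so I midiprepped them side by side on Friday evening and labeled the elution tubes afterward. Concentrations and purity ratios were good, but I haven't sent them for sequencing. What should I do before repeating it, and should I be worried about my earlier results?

You most likely swapped the two plasmids on Friday. Each behaved exactly like the other, your other controls were normal, and the tubes were labeled after elution. A bad prep could explain wild type failing, but it wouldn't make an inactive mutant rescue.

Before repeating, send both new midipreps for sequencing under their current labels, and set them aside until the results arrive. Whole-plasmid sequencing is ideal, although a Sanger read across the mutation will settle their identity. Look at the trace for mixed peaks too. If the mutation happens to create or remove a restriction site, a digest will tell you the same day.

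If they are swapped, relabel them, record the correction, and repeat the transfection once with your usual controls. Keep this week's data with a note, and reassign the samples only once the sequences justify it. If either prep is mixed or otherwise wrong, streak out the stock or retransform verified DNA, then prep from a single colony and sequence it. If both are correctly labeled, the swap probably happened in the transfection mixes, plate layout or file names, so check your plate map against the acquisition order and repeat with fresh mixes.

I wouldn't worry about your earlier results. Four consistent runs used the old preps, and the reversal appeared just when you replaced them. If you still have the empty tubes, rinsing each with 10 µL of water will usually recover enough DNA to transform, letting you verify those too.

For future preps, label the cultures, columns and elution tubes before starting, and keep a small reserve of each verified plasmid to run alongside the new batch. It's an easy slip to make, and your controls made it easy to spot.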